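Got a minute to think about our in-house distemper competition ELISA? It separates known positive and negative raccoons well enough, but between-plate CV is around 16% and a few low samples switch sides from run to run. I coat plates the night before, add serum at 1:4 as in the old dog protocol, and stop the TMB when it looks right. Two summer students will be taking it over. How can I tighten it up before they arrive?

My best bet is the TMB step, since stopping by eye varies between runs and will vary more between students. Bring the substrate to room temperature and try 5, 10, 15 and 20 minutes in the dark. Fix the time that gives an OD around 1.0 to 1.5 in wells without competing serum, and add stop solution in the same order and at the same pace as the substrate. Express results as percent inhibition against each plate's own controls. If doing that to old runs shrinks the CV considerably, plate-wide variation such as development is the main problem.

Coating is the next suspect. Use single-use aliquots of one antigen batch, one plate lot, and a fixed 16 to 18 hours sealed at 4°C. To check it, run plates coated on different nights together with shared reagents. If they differ, coat one large batch, stabilise and dry it, and store it with desiccant once you've checked it performs. Standardise washing and incubation times too.

The 1:4 dilution also deserves a test, because that much raccoon serum can inhibit nonspecifically. Try several negatives and weak positives at 1:4, 1:8, 1:16 and 1:32 against two or three concentrations of competing antibody. Keep whichever best separates them, then recheck the cutoff with your known panel.

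Some samples near the cutoff will always switch sides, so set an inconclusive zone of about two between-run standard deviations either way. Repeat those samples once, and send any unresolved ones that matter for virus neutralisation.

For the students, write a one-page protocol with duplicate wells and frozen aliquots of negative, weak positive and strong positive controls on every plate. Set acceptance limits from about ten runs, and repeat duplicates whose OD CV exceeds 15%. A between-plate CV near 10% is a reasonable goal. Before they touch study samples, have each run the same blinded dozen sera on three days.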